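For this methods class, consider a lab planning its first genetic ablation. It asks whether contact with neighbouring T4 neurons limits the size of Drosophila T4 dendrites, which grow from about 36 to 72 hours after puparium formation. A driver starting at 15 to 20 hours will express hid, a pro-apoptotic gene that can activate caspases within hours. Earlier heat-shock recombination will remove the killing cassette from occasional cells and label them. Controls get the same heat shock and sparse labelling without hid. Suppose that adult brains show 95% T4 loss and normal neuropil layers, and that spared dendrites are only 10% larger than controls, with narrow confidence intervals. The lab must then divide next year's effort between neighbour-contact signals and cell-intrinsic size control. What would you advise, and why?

At first sight, removing nearly all the neighbours and gaining only 10% argues for intrinsic control. Let's see whether that survives. Noise is not the explanation, given the narrow intervals. The heat shock and label are matched in controls, and normal layers argue against a general collapse of the tissue. Spared cells should escape hid because excision comes before the driver starts. Some may have surviving sisters nearby, but with 95% loss they should still have far fewer contacts.

But when did they have fewer contacts? The loss was measured in adults, whereas the dendrites grew between 36 and 72 hours. The schedule seems generous, leaving roughly 16 to 21 hours between driver onset and growth. Yet that interval must cover accumulation of the driver protein, accumulation of Hid, and the overcoming of each cell's caspase inhibitors. Being able to activate caspases within hours does not mean doing so in most of these neurons.

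And hid does not physically remove a cell. It makes a dying cell, whose membranes and surface proteins remain until glia clear them. Here the glia would face almost a whole neuronal population at once. A spared dendrite could grow among living or dying neighbours, stop at nearly normal size, and lose those neighbours only afterwards. That would give the same adult picture, with the extra 10% reflecting late or partial release. Since the stated label marks the spared cells, it would not show this.

I cannot say that clearance was late, but it is plausible enough that I would not stake a year on the adult result. I would advise postponing the split for a few weeks and examining ablated pupae at about 36, 48 and 72 hours, using a hid-independent T4 membrane label to see what actually surrounds the spared dendrites. If those membranes are gone by 36 hours, put most effort into intrinsic control, remembering that other cell types could still impose limits. If they persist into growth, the contact hypothesis remains untested, and earlier removal comes first.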